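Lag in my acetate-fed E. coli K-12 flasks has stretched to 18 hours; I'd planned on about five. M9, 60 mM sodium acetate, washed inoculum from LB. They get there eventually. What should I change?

Change the preculture first. LB-grown cells have to induce the glyoxylate shunt and gluconeogenesis with almost no resources, and washing removes the nutrients that would ease the switch. In order, I would do the following.

1. Adapt the inoculum. Go from LB to M9 with 0.2% glucose overnight, then into M9 with 30 mM acetate. Transfer that culture while still exponential, around OD600 0.3 to 0.5, into prewarmed medium without washing.
2. Start at OD 0.05 to 0.1. Only a fraction of unadapted cells may resume growth, which makes a small inoculum look like a long lag.
3. Drop to 30 mM acetate, since 60 mM is somewhat inhibitory, and check that the starting pH is 7.0 to 7.2. Feed more later if you need the biomass.
4. Add trace elements including iron, plus thiamine if your strain needs it. Shake well at 37 °C, with flasks no more than a fifth full.

To see what matters, compare LB and adapted inocula at 30 and 60 mM in four flasks. Plot log OD, because doubling times of three to four hours are normal on acetate and can pass for lag.

If it still drags, add 0.02% glucose or casamino acids as a starter, provided acetate needn't be the sole carbon source, or try a fresh MG1655 stock to check your strain.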